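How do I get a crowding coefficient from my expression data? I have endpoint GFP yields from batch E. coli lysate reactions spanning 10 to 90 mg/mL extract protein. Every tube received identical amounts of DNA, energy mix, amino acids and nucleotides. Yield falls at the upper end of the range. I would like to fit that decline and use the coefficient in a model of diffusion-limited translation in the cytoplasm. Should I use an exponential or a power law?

Yield in these reactions depends on how well the nucleoside triphosphate (NTP) level matches the extract, and the best level increases as extract increases. Your identical tubes were therefore probably further from their optimum at the upper end. Either curve would count that mismatch as crowding.

Rebuild the series before fitting. At each extract concentration, try 1×, 2× and 3× NTP, with 1× meaning ATP and GTP at 1 mM each and CTP and UTP at 0.67 mM each. Go toward 6× wherever yield keeps improving. Then optimize magnesium at the best level and replicate on different days. Quantify GFP as a gel band against standards, since dense lysate has considerable fluorescence of its own.

Fit the optimized yields. Do not simply give every tube 3×, because that inhibits the dilute reactions and distorts the curve the other way.

Much of your decline may disappear with two- to threefold NTPs. Why this works is unsettled, and any remaining decline would still need independent evidence before you attributed it to diffusion.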